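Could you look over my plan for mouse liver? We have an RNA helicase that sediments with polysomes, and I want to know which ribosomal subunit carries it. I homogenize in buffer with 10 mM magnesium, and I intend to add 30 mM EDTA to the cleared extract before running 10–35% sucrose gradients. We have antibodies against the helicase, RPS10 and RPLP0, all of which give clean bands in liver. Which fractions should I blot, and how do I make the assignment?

The usual first attempt is to blot the two subunit peaks and match the helicase to RPS10 or RPLP0. That can fail because chelating magnesium loosens rRNA and releases some ribosomal proteins. In human lysate, 30 mM EDTA appears to remove essentially all RPS10 from the small subunit, leaving it at the top of the gradient. Some RPLP0 also leaves the large subunit. The evidence is narrow and may not carry over to mouse liver, so let rRNA tell you where your subunits are.

1. Divide one extract into untreated and EDTA-treated portions, and spin them in parallel.
2. Record absorbance and collect everything, including the loading zone. Recover both RNA and protein from each fraction.
3. Map 18S and 28S rRNA in each gradient. The assignment depends most on this step. Treated subunits are less compact and sediment more slowly, so you cannot borrow fraction numbers from the control.
4. Confirm that polysomes and 80S ribosomes have collapsed and that the rRNA is intact.
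5. Blot all fractions beside input for your three proteins. Full-length RPS10 at the top, away from 18S, points to release. If you want another small-subunit marker, first show that it follows 18S in this buffer. Avoid relying on RPL5 for the large subunit, because it detaches with the 5S RNP.
6. Divide each band's signal by the proportion of that fraction loaded. For each protein, estimate release as the corrected signal in light fractions lacking the relevant rRNA divided by its corrected total.
7. Compare the helicase profile directly with the two rRNA profiles.

If the helicase follows one rRNA, that supports association with that subunit. If it moves to the top, leave the assignment open, since even a true ribosomal protein can end up there.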